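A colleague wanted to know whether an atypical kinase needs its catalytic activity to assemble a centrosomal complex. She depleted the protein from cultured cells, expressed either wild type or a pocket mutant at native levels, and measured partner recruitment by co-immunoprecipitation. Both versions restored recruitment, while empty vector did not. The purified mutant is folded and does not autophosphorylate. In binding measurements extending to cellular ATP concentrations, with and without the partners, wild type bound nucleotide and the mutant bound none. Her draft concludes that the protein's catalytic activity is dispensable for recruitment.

Keep the conclusion, and finish the analysis as an ordinary rescue experiment.

Rescue can mislead when a mutant has been called dead only because it fails to autophosphorylate or release phosphate. Such a protein may still split one ATP and hold on to the products, which could be enough for an assembly step that happens once per complex. Here, however, binding was measured directly, at relevant concentrations and with the partners present. A protein that does not bind ATP cannot split it even once. There is no reason to search for trapped ADP or to add a series with a non-hydrolysable analogue.

The remaining work is routine.

1. Show the blot confirming depletion in every condition, since leftover endogenous protein could supply the activity.

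2. Show the levels of both constructs beside the native level, so that readers can see that overexpression is not compensating for a weak protein.

3. For each immunoprecipitation, subtract the background from the control beads and divide the partner signal by the signal of the core subunit used as bait. Keep all bands within the linear range of detection.

4. Using those ratios, calculate fractional rescue as (mutant − empty vector)/(wild type − empty vector). A value near one means that the mutant performs like wild type.

5. Calculate this separately for each independent experiment, and report the individual values with their mean and confidence interval. The interval shows how large a partial defect could have gone unnoticed.

6. Limit the claim to the step measured. Recruitment says nothing about later disassembly, or about whether other enzymes in the cell consume ATP along the way.

With those items in place, she can state that neither ATP binding nor catalysis by this protein is required for partner recruitment under her conditions.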